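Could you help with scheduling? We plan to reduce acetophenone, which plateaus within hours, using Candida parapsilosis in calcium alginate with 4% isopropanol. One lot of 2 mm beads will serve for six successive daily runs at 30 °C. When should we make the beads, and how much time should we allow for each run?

Your timetable rests on a gel ingredient that can influence catalysis as well as bead strength. With this yeast, fresh zinc beads can outperform calcium on slow ketones, so a single difficult reduction would make me reconsider the recipe before booking anything.

That benefit depends on the beads being fairly fresh, however, and yours must last six cycles. By then calcium retains considerably more activity, and an easy ketone finishes at nearly the same conversion with either ion at the outset.

Keep calcium. Make the beads the evening before, cure for 12 hours in 2% calcium chloride, and wash three times in Tris. Allow several hours for the first run and overnight for later ones, since calcium beads also slow with use.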